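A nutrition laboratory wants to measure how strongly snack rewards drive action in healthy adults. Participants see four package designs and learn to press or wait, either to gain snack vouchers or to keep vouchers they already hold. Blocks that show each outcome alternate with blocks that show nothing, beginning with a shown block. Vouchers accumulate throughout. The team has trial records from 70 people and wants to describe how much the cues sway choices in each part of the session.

**1. Which blocks should show more Pavlovian bias, and why?**

Expect more in the blocks that show nothing. It seems natural that unseen vouchers would lose their pull, but the packages keep their learned value. Pressing tends to decline chiefly when a loss is at stake, widening the gap between gain and loss cues. The score may rise by a third to a half. Support for that size is limited, and the team must verify it for snack rewards. It should not be assumed for patients, long extinction periods or blocks with nothing at stake.

**2. How should the team measure the difference?**

Start with percent correct by person, condition and block. Without merging block types, add (press-to-gain − press-to-keep) to (wait-to-keep − wait-to-gain).

Next, run a mixed model of accuracy on action, valence, block type, centered block number and all their interactions. Waiting, keeping and hidden outcomes take +0.5, and the other levels take −0.5. A positive action × valence × block type coefficient indicates more bias when outcomes are hidden. Let that coefficient vary by participant if the data allow.

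Hidden blocks fall later, so estimate the time trend without presuming that bias fades. Check each hidden block against adjacent shown blocks in case learning is curved. Finally, fit a logistic model to single trials to learn whether the increase survives a change of scale.

**3. Suppose bias and overall accuracy both rise. Have the snack cues become more powerful?**

They may not have. First tabulate the change in each of the four conditions, in total accuracy, and in press minus wait accuracy. Less pressing under threat harms press-to-keep but helps wait-to-keep. Both changes raise bias, and accuracy improves if the gains outweigh the harm.

Reduced perceived control could give the cues more influence. However, a general reluctance to press can look the same when press-to-gain remains almost perfect. To distinguish them, measure or manipulate perceived control, and compare models in which block type alters go bias, Pavlovian weight or both.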